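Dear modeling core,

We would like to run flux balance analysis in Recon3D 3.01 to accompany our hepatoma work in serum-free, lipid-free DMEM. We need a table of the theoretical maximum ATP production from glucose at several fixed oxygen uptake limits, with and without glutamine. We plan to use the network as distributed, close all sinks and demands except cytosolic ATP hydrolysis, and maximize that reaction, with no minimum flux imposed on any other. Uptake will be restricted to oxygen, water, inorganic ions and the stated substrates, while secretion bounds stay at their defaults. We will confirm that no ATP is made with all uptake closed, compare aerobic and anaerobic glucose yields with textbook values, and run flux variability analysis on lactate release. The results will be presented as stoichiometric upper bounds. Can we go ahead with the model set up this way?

With sinks and demands closed, carbon can enter only as glucose or glutamine, so I see no route for stored glycogen or lipid to inflate the ATP yield. Lipid-free medium could cause trouble if the model had to make biomass from these few inputs, but you impose no growth or maintenance requirement, so missing nutrients should not make the problem infeasible.

The open secretion bounds gave me more to think about. When oxygen is limiting, glucose need not leave as lactate, and glutamine need not end as carbon dioxide and ammonium. The solver may release succinate, alanine, proline or something a hepatoma cell would hardly make, if that disposes of electrons or nitrogen more profitably. Glutamine could therefore add some ATP even without oxygen, through succinyl-CoA synthetase. That would be a concern in a prediction of cell behavior, but such routes belong in a stoichiometric upper bound. Your variability analysis will also show whether lactate release is required at the optimum or is one of several equivalent outlets.

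I also considered whether protons or other ions could circulate through transporters and drive ATP synthase for free. A purely internal cycle would appear in your test with all uptake closed. One that depends on ion exchange, or on an inorganic species donating or accepting electrons, could escape that test. However, I would expect it to push the glucose yields visibly above roughly 30 to 32 ATP with ample oxygen or 2 without, and you are already making that comparison.

Finally, the network is generic and has no enzyme capacity limits, so it can use pathways your cells express weakly or not at all. Restricting it to hepatoma reactions could only lower the maximum or leave it unchanged, which means your values remain ceilings for the stated substrates. The other amino acids in DMEM could supply additional energy in culture, but your table asks only about glucose and glutamine.

I am confident that the setup matches the claim you intend to make, and that your checks address the plausible artifacts. Go ahead as planned.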